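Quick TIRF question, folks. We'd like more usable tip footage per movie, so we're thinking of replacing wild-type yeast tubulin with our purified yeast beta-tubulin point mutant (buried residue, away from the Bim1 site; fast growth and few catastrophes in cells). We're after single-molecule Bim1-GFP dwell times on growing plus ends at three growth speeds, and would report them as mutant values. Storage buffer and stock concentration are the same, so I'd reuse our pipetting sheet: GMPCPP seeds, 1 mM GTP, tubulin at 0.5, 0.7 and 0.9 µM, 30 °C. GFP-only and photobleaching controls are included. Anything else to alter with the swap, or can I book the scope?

Matching buffer and stock concentration mean that the old sheet will deliver the intended mixtures. A buried residue is unlikely to disrupt the Bim1 contact directly, and although it could alter binding through lattice conformation, the results will be reported as mutant values. The GFP-only and photobleaching controls cover tag sticking and truncated dwells.

None of this establishes that 0.5 to 0.9 µM remains a useful range. Seeded assays work in a window where tubulin elongates seeds but rarely nucleates by itself, and yeast tubulin already assembles at low concentrations. Fast growth with few catastrophes suggests that the mutation favors the polymer, which could move that window downward. Cellular behavior also depends on regulators, so this is a risk rather than a certainty, but the mutant could nucleate spontaneously at concentrations that suit wild type.

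In that event, microtubules would form in solution on warming to 30 °C, cluttering the field and consuming both free tubulin and Bim1. Growth could slow during each movie, and the three nominal concentrations could give nearly the same speed. Both controls would look normal while the experiment lost its speed series and produced less usable footage. A more stable lattice might also retain Bim1 along its length, making tip events harder to distinguish, which the same movies would reveal.

The sensible booking is therefore one short pilot before the full series. It should run the mutant at the three planned concentrations, with Bim1-GFP present, for a full movie's duration, looking for unseeded microtubules, including above the coverslip, and measuring growth early and late. If growth is confined to seeds, with steady, distinct speeds and identifiable tip events, the sheet can be reused unchanged. If free polymer appears or the speeds converge, the tubulin should be titrated downward and the sheet rewritten around three concentrations that behave, with storage buffer making up the missing volume. If no range gives both distinct speeds and identifiable tip binding, the swap offers no gain and wild type should stay.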